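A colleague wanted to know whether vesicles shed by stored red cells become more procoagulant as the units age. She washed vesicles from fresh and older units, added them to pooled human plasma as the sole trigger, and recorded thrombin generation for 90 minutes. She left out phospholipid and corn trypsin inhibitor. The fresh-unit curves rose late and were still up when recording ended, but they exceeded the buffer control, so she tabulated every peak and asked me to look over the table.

That table would overstate the fresh units' peaks, because unfinished curves miss the alpha-2-macroglobulin correction. Such late curves also repeat poorly. Leaving out those two additives is not enough, since the plasma's tissue factor pathway inhibitor still damps weak vesicles. She should rerun everything after incubating the plasma with antibodies that block this inhibitor for 15 minutes at 37°C, titrating from 100 µg/mL. The pool should be drawn into citrate tubes chosen for low contact activation. Before comparing ages, she must confirm that treated blanks stay flat and fresh-unit curves finish.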